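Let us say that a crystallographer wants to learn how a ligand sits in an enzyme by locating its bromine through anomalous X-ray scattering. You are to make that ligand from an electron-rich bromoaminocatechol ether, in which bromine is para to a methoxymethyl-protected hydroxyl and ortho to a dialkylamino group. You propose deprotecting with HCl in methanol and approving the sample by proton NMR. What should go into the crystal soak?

The soak needs molecules that still carry bromine. With this substrate, methanolic HCl replaces some bromine with hydrogen and some with chlorine, and any of those molecules that bind will dilute the bromine signal. Your spectrum can look reassuring because the chloride has the same aromatic splitting.

Use HBr instead. Slowly add 4 equivalents of acetyl bromide to the substrate in methanol at −60 °C. Stir cold for 30 minutes, then at room temperature for 12 hours, and evaporate. Give the crystallographer that hydrobromide, which is about 95% pure or better.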